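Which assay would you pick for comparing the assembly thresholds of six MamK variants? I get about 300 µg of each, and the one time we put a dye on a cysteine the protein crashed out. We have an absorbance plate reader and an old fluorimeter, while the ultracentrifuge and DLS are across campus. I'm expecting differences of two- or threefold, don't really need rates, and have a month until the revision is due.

I'd use 90° light scattering on your old fluorimeter. It needs no label, should resolve twofold differences and is much more sensitive than plate reader turbidity.

Set both wavelengths to 350 nm and try six concentrations from 0.5 to 8 µM, using clarified protein and 2 mM MgATP. At 100 µL each, a series costs about 75 µg, allowing triplicates. Plot the plateau rise against concentration and compare x-intercepts, since bundling changes the slopes.

Try wild type this week, with an ADP control. If the signal is weak, switch to pelleting (100,000 g, 30 minutes) and estimate the threshold from the supernatant concentration on gels. Book the ultracentrifuge now, since you can also use it to confirm your largest difference.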